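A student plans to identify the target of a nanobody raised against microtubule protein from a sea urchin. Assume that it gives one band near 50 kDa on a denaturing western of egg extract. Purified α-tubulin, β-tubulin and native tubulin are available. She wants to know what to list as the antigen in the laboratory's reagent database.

**1. Does the band show that one tubulin chain is sufficient for binding?**

No. Chromatibody, a histone nanobody, gives a band the size of one histone but binds the H2A–H2B heterodimer and neither subunit alone. Testing only single chains would miss such a target. That blot pattern has been seen, without quantification, for just one nanobody, so for tubulin it is a possibility to test.

**2. What should she load?**

She should run α-tubulin, β-tubulin and the αβ heterodimer, with matched amounts of each chain, beside the egg extract. She should use the gel conditions that give the extract band.

**3. How does she decide on the database entry?**

If a chain reacts alone, she lists it. If no purified sample reacts, she tries a native binding assay before suspecting modified tubulin. If only the dimer reacts, she runs an overlay, incubating each blotted chain with its soluble partner before probing, and an ELISA of chains and dimer coated at 10 µg/ml. She enters the heterodimer once both confirm that binding needs the pair.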